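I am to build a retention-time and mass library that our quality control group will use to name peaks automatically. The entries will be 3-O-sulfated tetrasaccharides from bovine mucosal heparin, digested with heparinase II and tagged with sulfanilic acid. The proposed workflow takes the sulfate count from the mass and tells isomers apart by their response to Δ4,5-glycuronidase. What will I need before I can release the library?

Any name I enter will be copied into every later report, so the isomer assignments matter most. Mass counts sulfates without placing them. Cleavage by glycuronidase tells me the terminal 2-OH is free, but I can't reverse that logic. In exactly this material, tetrasaccharides with an unsulfated terminus frequently go uncut. If I named every uncut peak as a 2-O-sulfated isomer, about a quarter of those entries would have a sulfate in the wrong place, and their masses would still match perfectly.

I need direct evidence from Δ4,5 2-O-sulfatase. I'll dilute 100 µL of the tagged digest threefold in 5 mM sodium phosphate, pH 7.0, and incubate it with 20 milliunits for 24 hours at room temperature. Then I'll overlay its LC-MS trace on the untreated one and pair each falling peak with a rising one 80 Da below it.

My activity checks will be removal of ΔIIs-IIsglu by glycuronidase and conversion of ΔIs-IIsglu by sulfatase. Species that ignore both enzymes will go in as "probable free 2-OH." I'll release a 2-O-sulfated name only where I have the sulfatase pair.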